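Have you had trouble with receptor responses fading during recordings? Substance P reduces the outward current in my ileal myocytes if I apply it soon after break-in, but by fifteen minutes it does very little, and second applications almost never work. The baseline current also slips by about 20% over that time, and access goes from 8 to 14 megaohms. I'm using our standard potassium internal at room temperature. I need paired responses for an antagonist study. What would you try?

I'd switch to perforated patch. The fading first response suggests that dialysis is washing out the signalling pathway, while the failed second response probably also reflects tachykinin receptor desensitisation, so you need to tackle both.

- To limit washout, use amphotericin B at about 200 to 240 µg/mL in your internal, made fresh every couple of hours and kept dark. Fill the tip with clean solution and allow 10 to 20 minutes for access to settle below about 20 megaohms. If you stay with whole-cell, make sure the internal has 0.3 mM GTP, 4 mM MgATP and 5 to 10 mM phosphocreatine, and keep it on ice. Missing or degraded GTP is the first thing to check.
- To limit desensitisation, use a near half-maximal concentration, perhaps starting at 10 nM, for 10 to 20 seconds, then wash for 10 to 15 minutes. Apply it locally and change coverslips between cells. Adding 0.1% BSA reduces peptide loss to the tubing.
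- Rising access could explain some of the baseline loss, because at 1 nA your uncompensated voltage error grows from 8 to 14 mV. Compensate by 70 to 80%, reject cells whose access changes by more than about 25%, and measure each response against the baseline just before it.

To separate the causes, compare a first application at fifteen minutes with a second application at the same time in other cells, both in perforated patch. If only the late first response is restored, you have fixed washout and need a lower dose or longer wash.

Before adding antagonist, establish that two applications with vehicle give a reproducible ratio of second to first response. Then interleave vehicle and antagonist cells, applying the drug during the wash, and compare those ratios, since fading alone looks like antagonism.

If second responses remain unreliable, give each cell one early application after antagonist or vehicle preincubation, matched within each isolation. That takes more cells but gives a sound comparison.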